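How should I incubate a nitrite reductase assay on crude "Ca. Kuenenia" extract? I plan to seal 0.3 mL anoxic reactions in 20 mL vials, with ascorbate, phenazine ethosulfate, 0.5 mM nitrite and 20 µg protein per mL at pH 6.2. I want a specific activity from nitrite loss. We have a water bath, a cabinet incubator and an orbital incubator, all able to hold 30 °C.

Best answer: Your reaction makes a gas that probably inhibits it, which invites you to choose whichever equipment clears gas fastest. But faster transfer helps only when transfer is holding a reaction back, and moving a liquid can affect the catalyst in it too.

Your extract will convert about 1 µM nitrite per minute, and the NO should diffuse out of that millimeter of liquid within minutes, so the orbital incubator has little to offer. What you couldn't work out on paper is that shaking has been observed to lower activity in Kuenenia assays, even though extra headspace raises it. The evidence is thin, and neither the size nor the cause of the loss is known, but you would risk reporting too low a value.

Keep the big vials and stand them in the cabinet, dark and unshaken, at 30 °C. Include enzyme-free blanks and sample over two to four hours, expecting roughly 50 µM consumption per hour. Divide the linear, blank-corrected rate in µM/s by 0.02 mg/mL to get nkat/mg. Shake only if a direct comparison with standing vials shows a benefit.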